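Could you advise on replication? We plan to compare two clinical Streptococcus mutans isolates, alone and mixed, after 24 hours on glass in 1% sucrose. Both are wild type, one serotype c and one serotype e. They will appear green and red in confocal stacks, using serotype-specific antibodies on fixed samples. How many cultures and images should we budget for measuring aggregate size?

Each isolate has its own color, so any effect of labeling on growth would pass for a difference between isolates. Whether that can happen determines how many cultures you need.

It is a real concern with genetic reporters. For unknown reasons, an mCherry construct can make one clinical S. mutans isolate aggregate while leaving another unchanged. Matching growth and biomass cannot exclude this, so such experiments call for imaging each isolate with both reporters first.

But a label must be present while the biofilm develops to alter its development. Your cells carry no construct and receive their colors after fixation.

Budget for the ordinary three conditions: each isolate alone, and a 1:1 mixture at the same total inoculum. Run at least three independent experiments, imaging five or more sites per sample. That makes a minimum of nine biofilms and 45 stacks.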